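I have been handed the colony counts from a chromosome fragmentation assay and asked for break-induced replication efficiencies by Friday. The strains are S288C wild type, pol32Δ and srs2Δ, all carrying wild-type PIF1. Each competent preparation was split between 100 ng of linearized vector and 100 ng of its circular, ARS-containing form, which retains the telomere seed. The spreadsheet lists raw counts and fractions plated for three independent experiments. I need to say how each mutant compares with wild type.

My first question is whether the circle is a fair measure of competence. A circle carrying a telomere seed can fail to transform pif1-m2 cells, which are short of nuclear Pif1, probably because the repeats hinder plasmid establishment or maintenance there. With that allele in the set, I would need a seed-free CEN/ARS control for every strain, including wild type.

All three of these strains have normal PIF1, though, and this kind of circle works in wild type, pol32 and srs2 cells. I have no reason to replace it or ask for new transformations.

I will look over the raw control counts, as I would before taking any ratio, and divide every count by its fraction plated. For each preparation, efficiency is the corrected linear-vector count divided by the corrected circle count. I will then divide each mutant's efficiency by the wild-type value from the same experiment and report the mean and spread across the three experiments. The figure legend will name the control plasmid, and I can finish with the data I have.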